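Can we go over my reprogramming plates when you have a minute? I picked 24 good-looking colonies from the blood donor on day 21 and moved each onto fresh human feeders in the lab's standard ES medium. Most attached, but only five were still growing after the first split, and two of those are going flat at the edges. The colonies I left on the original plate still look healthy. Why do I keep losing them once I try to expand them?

Most likely they're dying from the stress of picking and splitting, since the undisturbed colonies look healthy.

1. If fragments die within two days, add 10 µM Y-27632 for an hour before and 24 hours after transfer. Hand-cut pieces of a few hundred cells and keep early splits at 1:1 or 1:2.
2. If they attach and then flatten, suspect the new feeders or tired bFGF. Use a proven batch, add fresh bFGF and feed daily. An established line plated alongside will test both. If your feeders are MSCs, though, added bFGF may reduce attachment and survival, so compare spare fragments with and without it.
3. If that control thrives but clones still fade, they may be incompletely reprogrammed. Pick nearer day 28, using live TRA-1-60 staining.

Repick before the original colonies merge, leaving half of each as backup, and rescue the two flattening clones by transferring their compact centres.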